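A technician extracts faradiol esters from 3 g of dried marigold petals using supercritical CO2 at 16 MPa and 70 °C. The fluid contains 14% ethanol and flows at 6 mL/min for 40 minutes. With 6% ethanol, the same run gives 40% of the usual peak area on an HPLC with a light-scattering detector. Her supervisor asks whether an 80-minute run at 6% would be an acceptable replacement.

Question 1. Why might a quick forecast of 64% recovery be too high?

That forecast treats the usual yield as available to both fluids and removes 40% of what remains in each period: 1 − 0.6² = 0.64. However, the weaker fluid may level off at a lower yield, leaving little for extra time to collect. Retention by the plant matrix is a plausible but unproven reason. Findings differ between labs, and weaker conditions sometimes nearly catch up, so she must check her own petals.

Question 2. How should she estimate the 80-minute yield?

She should first calibrate the detector, whose nonlinear response can exaggerate ratios and understate dilute fractions. She then collects timed fractions at both ethanol levels for at least 80 minutes and plots cumulative yield per gram against F = flow × time / plant mass. Here, 40 minutes corresponds to 80 mL/g. Scaling each curve to its own endpoint would conceal any plateau difference.

Next she fits Y = A × (1 − exp(−kF)), giving each condition its own plateau A and rate constant k, and sharing A only if the curves converge. Relative yield is the calibrated 40-minute ratio multiplied by the weaker condition's gain, Y(80 minutes)/Y(40 minutes). If the ratio remains 0.40 and that curve has flattened, a gain near 1.1 gives about 44%. If it is still climbing, she must use the measured gain, which could be much larger.

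Question 3. What should she do if the curve levels off low?

She should re-extract the residue with 14% ethanol, since a fresh release shows that the petals were not exhausted. She can then vary ethanol, temperature and pressure together in a Box-Behnken design with replicated center points, because the cost of cutting ethanol can depend on both other settings. Finally, she should choose conditions with a high plateau and save solvent by stopping when the curve flattens.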